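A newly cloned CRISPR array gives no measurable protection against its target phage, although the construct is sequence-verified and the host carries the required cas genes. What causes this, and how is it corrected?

Most often the spacer was designed against a site without a usable PAM, or in the wrong orientation relative to it. Sequence verification only shows that you built what you designed.

The quickest diagnostic is to clone the protospacer and its native flanks, amplified from your phage stock, into a compatible plasmid. Compare its transformation efficiency with empty vector in targeting and nontargeting cells, induced before you make them competent, including a proven spacer if you have one. A drop of a hundredfold or more points to causes 4 or 5, while no drop points to the first three. A smaller, reproducible drop that disappears with an escape mutation in the target means weak interference, so check for a suboptimal PAM or low expression.

1. The target is wrong. The PAM lies 5′ of the protospacer for type I and Cas12a, and 3′ for Cas9, reading the strand that matches the spacer. It must not be included in the spacer. Types III and VI need a crRNA complementary to a transcript. Sequence the site in your phage stock and redesign if necessary.
2. The cas genes are present but silent. In E. coli K-12, H-NS represses the native Cascade operon. Express the genes, including cas3, from inducible promoters, with inducer in both the culture and the plates.
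3. Mature crRNA is not being made. Check that the array faces the right way behind a working promoter, that repeats matching your Cas system flank the spacer, and that Cas9 has its tracrRNA. A northern blot will confirm processing.
4. Protection is weak or overwhelmed. At least in E. coli type I-E, weak interference can reduce transformation yet leave plaquing normal, probably because repeated infection cycles mask partial defence. Spot tenfold phage dilutions instead of using one high dose, and look for smaller plaques as well as fewer. Try three or four spacers against essential early genes. Sequence a few plaques, since PAM or seed mutations indicate escape from a working system.
5. The phage resists interference. Modified DNA, as in T4, anti-CRISPR proteins or a jumbo phage's nuclear shell can block targeting. Switch to a susceptible phage such as lambda vir.

If everything still fails, put your spacer into a validated Cas plasmid and host, then swap your own components back one at a time.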